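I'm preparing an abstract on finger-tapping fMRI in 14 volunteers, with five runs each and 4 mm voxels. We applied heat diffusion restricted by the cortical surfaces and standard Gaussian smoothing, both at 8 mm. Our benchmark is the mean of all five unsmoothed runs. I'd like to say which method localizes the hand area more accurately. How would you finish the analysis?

The customary test compares Dice at equal FWHM, but that confounds anatomy with smoothing strength. At 4 mm, cortex is roughly a single layer of voxels, and diffusion may average only a third as many as the Gaussian. Your benchmark probably rewards this, because it contains the tested run's own unsmoothed noise.

Score each run against the other four instead. Include an unsmoothed analysis, and try both methods from 3 to 12 mm.

Then equalize noise reduction. Feed repeated unit-variance white noise volumes through each volunteer's actual grid, graph and resampling. One over the output variance gives N, the effective voxel count. For each diffusion width, find the narrower Gaussian with the same median gray matter N. Confirm this approximate match against your real residual variances.

Graph Dice, correlation and absolute error against N. Overlapping curves mean that averaging suffices to explain any gap, whereas a lead for diffusion at equal N supports a role for anatomy. Should neither outperform the unsmoothed analysis, your abstract should say that one cost less accuracy than the other.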